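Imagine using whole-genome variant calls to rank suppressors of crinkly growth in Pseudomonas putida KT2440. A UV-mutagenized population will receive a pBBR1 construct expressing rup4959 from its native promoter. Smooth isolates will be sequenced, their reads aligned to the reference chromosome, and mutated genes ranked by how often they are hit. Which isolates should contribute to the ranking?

The ranking assumes that every isolate owes its smoothness to a chromosomal change. Yet the screen also collects cells whose plasmid-borne rup4959 is inactive, which takes only one codon change. Mutagenized cells can carry incidental chromosomal variants, so such isolates would still supply plausible but irrelevant genes.

Two things are therefore needed. The first is a reasonable delivery route. Rearrangement of some of these plasmids has been noted after electroporation, reportedly without a counterpart after conjugation, which makes triparental mating the default.

The second, and more decisive, is to keep the chromosome while exchanging the plasmid. Sequence the isolate's construct, then grow the strain without antibiotic and use an extraction to confirm that sensitive colonies have lost it. Mate in fresh stock. A host that was smooth only through plasmid damage should now crinkle, while most true mutants stay smooth. Because a minority split into two types, assess at least 50 exconjugants on selective LB after 48 hours at 30°C.

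Build the ranking from isolates that remain smooth with an intact replacement, and test its leading genes by complementation.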